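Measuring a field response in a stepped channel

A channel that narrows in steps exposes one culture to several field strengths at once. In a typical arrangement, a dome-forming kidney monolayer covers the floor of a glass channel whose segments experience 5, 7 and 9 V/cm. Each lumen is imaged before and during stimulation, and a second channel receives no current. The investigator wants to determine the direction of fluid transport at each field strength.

A plot of volume against field strength mixes two responses. The field moves fluid, but it also drives collective migration, which can empty domes, probably through failure at the rim. Even a smooth, reproducible curve can thus point the wrong way.

Migration must be suppressed and its absence verified. Titrate the PI3K inhibitor LY294002 on flat monolayers at each field strength, beginning near 25 µM. Higher doses can reverse migration, so run segments as separate experiments if no single dose stalls them all. Remove silicone stencils, pretreat for one hour and maintain the concentration during perfusion. Include powered and unpowered channels, with and without inhibitor.

Next, measure sheet velocity beside every dome. Derive one cutoff from the unpowered channels without consulting volumes, and report domes exceeding it separately. For the remainder, divide volume by baseline and compare with the treated, unpowered channel.

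Stationary domes are expected to inflate, as cysts of opposite polarity do. Support comes from one cell line and one drug, so check that ion transport blockers reduce the swelling.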